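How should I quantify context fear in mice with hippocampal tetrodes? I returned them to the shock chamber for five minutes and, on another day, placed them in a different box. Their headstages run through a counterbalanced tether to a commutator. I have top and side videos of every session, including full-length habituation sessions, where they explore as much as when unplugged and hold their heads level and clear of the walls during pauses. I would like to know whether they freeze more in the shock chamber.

Use an ordinary motion threshold, calibrated against a human scorer. Recording equipment undermines that method when it is burdensome enough that a mouse supports it on the floor or wall, as can happen with battery-carrying wireless units. A drooped, motionless animal might then be either resting or freezing, and hand scoring cannot settle which. Your load is supported, and your side views already show normal posture and activity over a whole session, so you can proceed.

Start by choosing the camera view and image region that show the mouse well while including as little cable as possible. A swinging tether can register as movement after the animal has stopped. If cropping does not remove it, measure motion on the tracked body.

Next, select clips from several animals in both boxes. Ask a colleague who does not know which box was paired with shock to mark every period without movement other than respiration.

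Choose a minimum bout duration, such as one second, and find the motion cutoff that best reproduces those marks. Verify it on fresh clips from each box. This deserves the most care in your design, because different lighting or backgrounds can change the pixel signal and imitate a context effect. If the boxes need different cutoffs, calibrate both to the same human standard.

Then lock the settings and process all the sessions. For a five-minute test, percent freezing is 100 times the seconds spent in qualifying bouts, divided by 300. Run the footage from before the first shock as well, to confirm that immobility started low.

Finally, subtract each mouse's score in the other box from its score in the shock chamber. Plot the pairs and report the mean difference with a confidence interval, treating the mouse as the unit. Mention the test order if it was the same for everyone.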